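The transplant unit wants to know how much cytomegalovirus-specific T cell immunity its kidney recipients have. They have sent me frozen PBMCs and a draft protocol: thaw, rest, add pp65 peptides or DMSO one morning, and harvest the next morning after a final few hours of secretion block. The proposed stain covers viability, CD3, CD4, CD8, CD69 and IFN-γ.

Before thawing anything, I need to ask which cells will be making IFN-γ at harvest. Peptide-specific cells start, but their IFN-γ can then recruit MAIT, γδ and NK cells, which may outnumber them by 24 hours. These recruits express CD69 and stay quiet in DMSO, so both safeguards in the draft would pass them. A patient could look better protected than they are.

My simplest fix is to harvest at about eight hours. If staffing forces the longer culture, I must add TCRγδ, Vα7.2 and CD161 antibodies. From live CD3+ singlets I will discard γδ cells and Vα7.2+CD161-high MAIT cells ahead of the CD4/CD8 split. The cleaned subsets become my denominators, and DMSO gets the same gates before subtraction.

The evidence for this effect comes from spike peptides after vaccination, so its size with pp65 in immunosuppressed patients is uncertain. I will run a few recipients at both durations and backgate their IFN-γ+ events by lineage. Switching to a supernatant assay would not help, since it pools cytokine from every source.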